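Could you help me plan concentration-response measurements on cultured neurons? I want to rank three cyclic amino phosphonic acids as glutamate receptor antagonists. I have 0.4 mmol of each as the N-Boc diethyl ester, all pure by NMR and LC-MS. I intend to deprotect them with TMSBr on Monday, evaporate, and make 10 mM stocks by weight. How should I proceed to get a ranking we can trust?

The usual TMSBr treatment releases ethyl bromide, which can ethylate your amines even without base or heat, so your ranking could reflect mixtures. Before adding TMSBr (about eight equivalents, 0 °C), put both 3-mercaptopropyl silica and triethylamine in the dry acetonitrile, using three to four equivalents each of thiol and base to trap it. Finish at room temperature, filter, hydrolyze in aqueous methanol and desalt. Precedent is narrow, so pilot this first. Make stocks only after excluding M+28 material by LC-MS and N-ethyl signals near 3.2 ppm.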